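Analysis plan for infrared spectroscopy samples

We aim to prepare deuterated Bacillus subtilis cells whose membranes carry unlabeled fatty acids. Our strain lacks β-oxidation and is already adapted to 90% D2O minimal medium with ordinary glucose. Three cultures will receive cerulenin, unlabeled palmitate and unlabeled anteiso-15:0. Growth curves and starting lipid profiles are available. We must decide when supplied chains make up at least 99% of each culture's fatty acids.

The endpoint will be set by GC/MS of fatty acid methyl esters at every passage. Dilution alone predicts success after two 1:20 transfers, but ignores any chains made after the inhibitor is added. We will therefore schedule five to eight transfers, each at OD600 0.8–1.0. This allowance covers adaptation as well as clearance and is not well established, so each culture will be judged on its own profile.

We will calculate the native fraction as cell-made chains divided by total chains. The numerator will include iso-branched species, anteiso-17:0 and cell-made versions of both supplied acids. In this medium, cell-made chains are partly deuterated, so they give broader, earlier peaks and distinct mass spectra.

Each transfer will include a control with cerulenin and no fatty acids. Control growth will signal failed inhibition, but its absence will not count as proof of replacement. Either control growth or a plateau in native chains will prompt retitration.

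Cultures will qualify below 1% native chains, and we will confirm and report that fraction in the harvested material.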